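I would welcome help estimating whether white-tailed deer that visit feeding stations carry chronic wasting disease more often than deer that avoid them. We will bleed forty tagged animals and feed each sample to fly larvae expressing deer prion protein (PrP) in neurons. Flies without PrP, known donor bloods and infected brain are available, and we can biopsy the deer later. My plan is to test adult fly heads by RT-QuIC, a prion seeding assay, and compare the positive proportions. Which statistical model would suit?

Assign infection status from fly climbing and survival before fitting anything. In deer-PrP flies, infected white-tailed deer blood hastens climbing loss and death but leaves heads RT-QuIC negative, so both your groups could appear disease-free.

First run coded known bloods, buffer and 1:100 infected brain in both fly lines, assaying heads at 40 days. Proceed once the brain control works and infected blood alone among the bloods causes harm, confined to PrP flies.

Repeatedly tap down three groups of 15 age-matched, mated females per treatment. Score (N + top − bottom)/(2N), counting all flies and those in fixed top and bottom zones after a fixed interval. Record deaths three times weekly for a log-rank test. Faster decline than with uninfected blood, in PrP flies only, is presumptively positive. Error rates remain undetermined, so check your cutoff on separate blinded samples and confirm positives by lymphoid immunohistochemistry. Then compare confirmed detection rates by logistic regression.

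"Do we actually know why the heads test negative?"

That is unsettled. Prions probably cause the harm, but blood prions might propagate differently from brain prions or simply be too scarce. Either way, keep a controlled climbing defect as your call even when heads are negative.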